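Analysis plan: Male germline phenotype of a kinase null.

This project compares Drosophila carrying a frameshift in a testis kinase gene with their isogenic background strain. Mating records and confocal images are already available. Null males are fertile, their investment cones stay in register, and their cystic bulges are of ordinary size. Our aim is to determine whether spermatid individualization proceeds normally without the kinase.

None of the existing measurements shows a membrane around a finished spermatid. Cones can migrate through cysts that remain unseparated while neighboring cysts sustain fertility, potentially concealing failure in around half. Because precedent is slight, we will measure this directly.

Transmission electron microscopy will provide the primary data. We will cross-section testes at two to four days of age, aiming for 60 distinct cysts across ten males per genotype. Eligible cysts will lie centrally and have differentiated mitochondrial derivatives, with the major one electron-dense. Controls will estimate how many eligible cysts are still unfinished.

Incomplete enclosure and retained cytoplasm will be separate endpoints, each expressed as a fraction per male. We will declare normality only if both lie within ten percentage points of controls, allowing for uncertainty. Zero failures would give a 95% upper bound near 3/60, or 5%, which clustering makes optimistic.

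Partial failure will indicate that the kinase contributes. If mitochondrial differentiation or axonemal tubulin polyglycylation is also abnormal, we will describe the effect as possibly secondary.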